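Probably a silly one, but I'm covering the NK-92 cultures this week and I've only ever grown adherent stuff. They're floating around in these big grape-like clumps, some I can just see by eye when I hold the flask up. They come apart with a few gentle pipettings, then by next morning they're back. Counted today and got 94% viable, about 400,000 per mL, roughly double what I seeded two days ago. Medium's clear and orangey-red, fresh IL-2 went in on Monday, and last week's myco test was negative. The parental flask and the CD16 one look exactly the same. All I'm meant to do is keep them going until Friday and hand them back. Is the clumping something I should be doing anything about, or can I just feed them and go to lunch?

Feed them and go to lunch. Healthy NK-92 cells grow in exactly those clumps, and 94% viability with a doubling in two days means they're happy.

To get them to Friday:

1. Pipette gently a few times before counting or splitting, as clumps throw the count off. There's no need for trypsin or a strainer.
2. Dilute to about 200,000 to 300,000 per mL with warm complete medium, or to the owner's usual density. Today that means adding up to an equal volume, with no spin needed. Remember that the cells are in the medium, so don't aspirate it out of habit.
3. Add fresh IL-2 for the whole culture volume every two to three days at the lab's usual dose, commonly 100 to 200 IU/mL. They decline quickly without it, so this is the step not to miss.
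4. Keep them below about 800,000 per mL, and handle the flasks one at a time with separate pipettes, since you'd never spot a mix-up. Check whether the CD16 line gets a selection antibiotic.

The time to worry is if the clumps stop re-forming and you see mostly shrunken single cells and debris, in which case check the IL-2 first. When you hand them back, leave a note of the last count and feed so they're covered for the weekend.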